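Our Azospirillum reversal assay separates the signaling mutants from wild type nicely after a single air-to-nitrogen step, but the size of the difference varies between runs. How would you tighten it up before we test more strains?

I'd standardize the oxygen step first, since its speed and depth at the cells can vary even with identical gas settings. Culture state is the next suspect.

1. Fix the flow with a flowmeter, humidify both gases, and use short, low-permeability tubing rather than silicone. Keep sample volume, temperature and imaging depth constant.
2. Harvest at one density, say OD600 0.4 to 0.6, with identical medium and aeration. Match density in the chamber too, because respiration changes the starting oxygen level.
3. Keep the time from washing to recording constant, including about five minutes under flowing air.
4. Record a minute of baseline and at least two minutes after the switch, at 30 frames per second or faster. Use fixed tracking settings and five to ten second bins so a shifted peak doesn't look smaller. Track speed too, since slowing can cause missed reversals.
5. Include wild type and one reference mutant every day, randomize the order, and compare within days, using at least three independent cultures as your replicates.

To find the main source quickly, run one wild-type culture in five fresh chambers, then three separate cultures side by side. Scatter among chambers points to gas delivery or mounting, steady drift to sample aging, and extra scatter among cultures to growth. If chambers still disagree, measure the step with an optical oxygen sensor.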